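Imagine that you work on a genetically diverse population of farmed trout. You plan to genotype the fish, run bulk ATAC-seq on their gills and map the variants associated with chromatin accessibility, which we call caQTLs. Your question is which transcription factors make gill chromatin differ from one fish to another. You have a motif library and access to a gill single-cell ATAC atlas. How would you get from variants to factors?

The hasty answer is to test all peaks together and present the winners as the full list, when that list could be missing factors. In inbred flies, the eye-antennal disc gives up dozens more motifs when you test within the regions typical of each cell population. Perhaps pooling drowns out local signals, although that remains a conjecture. For trout, the fly gives us a reason to look, and we must earn the conclusion ourselves.

So keep your pooled test, and open the atlas. Have cisTopic find groups of regions that are accessible together, and set its binarization threshold to 0.985. Those are your sets. Across them, pick 40,000 random SNPs whose association FDR exceeds 0.95. Those are your controls.

Here is the central move. Go into one set, and use only the caQTLs and controls located there. Why the controls too? Because each cell type has its favorite motifs, and outside controls could make that ordinary preference look meaningful. Count the SNPs in each group that raise or lower a motif's Cluster-Buster score by more than 3, and those that don't. Apply Fisher's exact test. Repeat for all motifs and sets, correct for the whole collection, and bundle similar motifs into families.

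Have you merely bought more lottery tickets? To find out, leave one caQTL in each peak and run both analyses again, with an identical cutoff and control pool, and with controls still tied to their sets. Count the families that only the sets reveal. Then deal the peaks randomly among sets about 100 times, letting their caQTLs and controls travel with them and keeping set sizes and caQTL totals comparable. Recount each time.

When random sets do about as well, report the pooled answer without calling the extras cell-type-specific. When the true sets do clearly better, take those candidates into binding experiments in gill tissue.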